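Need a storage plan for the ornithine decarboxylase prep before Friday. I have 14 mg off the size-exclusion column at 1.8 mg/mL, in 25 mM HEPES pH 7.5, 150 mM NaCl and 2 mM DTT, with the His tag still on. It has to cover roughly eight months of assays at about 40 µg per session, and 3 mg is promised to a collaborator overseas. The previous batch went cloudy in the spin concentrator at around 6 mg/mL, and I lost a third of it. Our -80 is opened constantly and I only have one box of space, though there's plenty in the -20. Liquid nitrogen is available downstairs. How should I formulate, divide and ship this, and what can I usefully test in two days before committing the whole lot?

I'd snap-freeze single-use aliquots with glycerol and PLP, store them at -80, and skip concentrating, given the last batch.

1. Aim for your present buffer plus 10% glycerol, 20 µM PLP, 0.1 mM EDTA and fresh DTT to 5 mM, since ODC is sensitive to oxidation and cofactor loss. One volume of 50% glycerol in buffer to four of protein gives about 9.7 mL at 1.44 mg/mL. Leave the tag on and limit light exposure.
2. On day one, formulate about 0.5 mg. Compare unfrozen material with samples frozen and thawed once and three times. Spin, then measure supernatant activity and protein by Bradford.
3. On day two, commit if one thaw retains about 90% of activity. Otherwise, test 20% glycerol. This establishes freezing tolerance only, so track specific activity over the months.
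4. Freeze 30 µL aliquots (43 µg) in PCR tubes, enough for your sessions plus spares, and the remainder as 500 µL reserves. Bag the small tubes inside your box and keep it at the back, where door openings matter little.
5. Ship 2.1 mL, split between four screw-cap tubes, on five days' worth of dry ice. Send it on a Monday with customs paperwork arranged.

If space runs out, keep a portion in 50% glycerol in a manual-defrost -20, checking it monthly against the frozen stock.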